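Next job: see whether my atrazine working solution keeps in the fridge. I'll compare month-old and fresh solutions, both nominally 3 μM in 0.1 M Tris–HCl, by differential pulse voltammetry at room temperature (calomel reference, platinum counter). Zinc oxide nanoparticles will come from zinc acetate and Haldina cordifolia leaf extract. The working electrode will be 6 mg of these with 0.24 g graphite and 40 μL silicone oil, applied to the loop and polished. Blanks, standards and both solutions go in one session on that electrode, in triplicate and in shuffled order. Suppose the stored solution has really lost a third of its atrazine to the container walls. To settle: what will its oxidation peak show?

Losing a third of the atrazine takes the stored solution from 3 μM to 2 μM. Whatever is stuck to the container walls stays behind when I transfer the solution to the cell, so the electrode sees only what is still dissolved. The compound and buffer are unchanged, so with both solutions at room temperature the peak should sit at essentially the same potential. Its height above the blank should follow concentration, and the standards will give me the exact relationship over this range.

Could the electrode itself account for a difference this large? Hand-mixed, hand-polished pastes do vary in active area and in how much zinc oxide is exposed, so two separately made electrodes could give noticeably different currents for the same solution. That would matter if I measured the fresh solution on one and the stored solution on another, or borrowed a calibration from a different day. Here, the blanks, standards and both solutions all share one electrode in one session. Whatever sensitivity that surface happens to have applies equally to them all and cancels in the comparison. The shuffled order keeps any gradual drift from systematically favouring one solution, and the triplicates will show the scatter, which should ordinarily be well below a one-third change.

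Adsorption also creates no new chemical species, so there is no reason to expect an extra peak. The stored solution will show the same oxidation peak at the same potential, with a blank-corrected height of roughly two-thirds that of the fresh solution, reading as about 2 μM against the standards.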